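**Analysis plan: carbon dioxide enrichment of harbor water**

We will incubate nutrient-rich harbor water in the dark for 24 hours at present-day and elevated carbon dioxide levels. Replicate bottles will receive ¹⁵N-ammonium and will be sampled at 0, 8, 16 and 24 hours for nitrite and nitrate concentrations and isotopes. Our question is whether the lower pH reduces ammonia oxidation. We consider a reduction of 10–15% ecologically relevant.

Ammonium's ¹⁵N fraction falls as a natural community regenerates unlabeled ammonium, and it may fall faster in one treatment. This alone could generate our target effect, despite close replication and linear accumulation. Rates based on the initial fraction will therefore be designated apparent.

We will measure that fraction at every sampling and divide product ¹⁵N accumulation rates by its time average.

Each treatment will also include ¹⁵NO₂⁻ bottles. All bottles will receive 1 µM each of ammonium and nitrite, with only one labeled. Sulfamic acid will remove nitrite before nitrate analysis. For nitrite's mean labeled fraction f over Δt, nitrite oxidation is N = Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N. We will verify that label lost from nitrite is recovered in nitrate, and also compare first-order constants if ammonium is subsaturating or unequal.

We will conclude inhibition only if the reduction persists in the corrected or nitrite-based rates. A discrepancy between methods that varies with pH will be treated as a sign of treatment-dependent bias.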